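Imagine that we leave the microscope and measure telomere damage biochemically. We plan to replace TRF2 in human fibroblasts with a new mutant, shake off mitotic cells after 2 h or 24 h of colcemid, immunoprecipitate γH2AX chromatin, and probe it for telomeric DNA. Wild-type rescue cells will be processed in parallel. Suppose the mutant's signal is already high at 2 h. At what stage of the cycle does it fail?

You may want to answer "interphase", because arrest ordinarily seems to take some four hours to expose telomeres. But look at what went into the tube. We collected mitotic cells, and their chromatin does not tell us when it acquired γH2AX.

Microscopy gives us a concrete reason to care. In a human fibroblast line depleted of TRF2, introduced Ser62 mutants have protected telomeres in interphase and nevertheless show damage at metaphase after a 2 h arrest. We cannot say in advance whether our new mutant does likewise.

So we go back to the microscope for one measurement. We fix untreated cells and count γH2AX foci at telomeres in interphase nuclei, comparing the mutant with wild-type rescue. Depleted cells with no rescue show us what failure looks like. We keep the biochemical comparison separate and plot both harvests, since taking one from the other would cancel any mitotic damage already there at 2 h. When someone asks whether this mutant works in interphase, we answer from the nuclei.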